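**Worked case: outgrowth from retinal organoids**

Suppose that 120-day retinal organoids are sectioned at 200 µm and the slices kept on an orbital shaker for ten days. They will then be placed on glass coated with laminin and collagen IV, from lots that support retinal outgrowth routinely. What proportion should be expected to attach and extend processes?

Faulty matrix protein is an unlikely obstacle, since these lots are in successful use. The shaker period is another matter, because a specimen's response depends partly on where it has just been. Yeast given a sugar-free wash, for instance, show much less slowing of their internal particles under azide than unwashed yeast at the same dose. Why washing protects them is unknown.

The ten days afloat are this experiment's pretreatment. In mature brain organoids, such a wait can prevent attachment to glass, perhaps as the wound surface heals. For retina, poor attachment is therefore a suspicion, with no percentage to offer, and it could be misread as an inability to grow.

Cut on plating day instead, allowing 1–3 hours of recovery. Do not slice ahead merely to prevent necrosis, as brain slices tend to shed their dead cores and sprout from the remaining ring. To settle the question for retina, plate fresh and ten-day slices from one batch together, and count those still attached two days later.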